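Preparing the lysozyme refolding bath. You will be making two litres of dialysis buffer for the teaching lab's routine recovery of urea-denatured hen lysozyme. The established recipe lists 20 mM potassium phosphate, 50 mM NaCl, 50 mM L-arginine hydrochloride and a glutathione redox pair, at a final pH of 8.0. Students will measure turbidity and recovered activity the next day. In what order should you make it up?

1. Dissolve the phosphate, salt and arginine hydrochloride in about 1.8 litres of water. Order can matter with arginine free base, which makes weak phosphate alkaline enough that titrating back can remove protection against aggregation. The hydrochloride causes no such rise, so there is no alkalinity to preserve.

2. Chill the solution and add the glutathione shortly before use, because the reduced form oxidizes on standing.

3. Adjust to pH 8.0 last, since the recipe specifies the complete buffer's pH.

4. Make up to two litres and start the dialysis.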